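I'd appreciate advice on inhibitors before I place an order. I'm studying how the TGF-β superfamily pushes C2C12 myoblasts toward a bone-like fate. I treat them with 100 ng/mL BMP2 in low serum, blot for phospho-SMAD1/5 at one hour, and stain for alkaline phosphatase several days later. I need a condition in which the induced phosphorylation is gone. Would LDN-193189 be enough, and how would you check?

LDN-193189 alone is the standard choice, and its weakness appears when TGF-β itself drives the phosphorylation. Some signal then survives, possibly through TGFBR1 acting on SMAD1/5 bound to inhibited ACVR1, and low-dose SB-431542 is needed to finish the job. Your ligand is BMP2, which works through BMP type I receptors without needing TGFBR1. Order just the LDN-193189.

1. Prepare wells with vehicle, inhibitor only, BMP2 plus vehicle, and BMP2 plus inhibitor, matching the solvent throughout.
2. Give 1 µM LDN-193189 half an hour ahead of BMP2, then harvest one hour after stimulation with phosphatase inhibitors in the buffer.
3. Normalize the phospho-SMAD1/5 bands and compute (inhibited − unstimulated) / (BMP2 alone − unstimulated). Expect roughly zero. If it is much higher, examine your stock and dilution.
4. For the longer culture, titrate down to the lowest dose that still suppresses the band, and renew it with each medium change.
5. Check viability alongside alkaline phosphatase so that cell loss is not read as blocked differentiation.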